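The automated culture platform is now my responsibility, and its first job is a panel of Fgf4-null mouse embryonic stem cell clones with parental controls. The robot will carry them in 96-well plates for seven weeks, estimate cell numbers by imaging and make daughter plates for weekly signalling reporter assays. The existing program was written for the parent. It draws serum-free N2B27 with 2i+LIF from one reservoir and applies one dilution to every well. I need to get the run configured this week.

I need a second reservoir. It would be easy to assume that MEK inhibition makes the loss of FGF4 irrelevant, but null cells can become very slow when kept for long in serum-free 2i+LIF. A robot applying a fixed dilution would gradually empty those wells, and I might mistake them for bad clones.

The mutant stock wells will get fibronectin and 2i+LIF supplemented with 10% fetal bovine serum from day one. I will give some parental wells the same treatment as matched controls. Daughter plates will be washed into serum-free medium at least 24 hours before the assay, since serum could obscure the signalling we want to see.

Dilutions should be set per clone, because serum may only partly close the gap. I will check the image estimates against real counts, compute F as final over seeded cell number and cap each dilution at 1:F.

Only one laboratory's experience supports this, and the onset is uncertain. Spare wells can carry serum-free sisters so that I can compare cumulative doublings across the whole run.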